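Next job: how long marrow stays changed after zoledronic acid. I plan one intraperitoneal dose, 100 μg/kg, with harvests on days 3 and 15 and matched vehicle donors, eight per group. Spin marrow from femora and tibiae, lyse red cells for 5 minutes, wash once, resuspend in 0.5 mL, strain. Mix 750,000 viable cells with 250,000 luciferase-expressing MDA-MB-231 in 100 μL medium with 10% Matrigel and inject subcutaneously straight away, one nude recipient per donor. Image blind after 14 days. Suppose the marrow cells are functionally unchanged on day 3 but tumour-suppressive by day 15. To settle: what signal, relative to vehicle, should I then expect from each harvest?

The obvious expectation is that day 3 marrow gives about the same signal as its matched vehicle group, and day 15 marrow gives less. Every recipient gets the same number of cancer cells and viable marrow cells, so light output should track how the marrow affects outgrowth.

Could drug carried over with the marrow inhibit the cancer cells directly and lower the signal from either harvest? That would generally take sustained exposure at micromolar concentrations. A 20 g mouse receives 2 μg, or about 7 nmol. Within roughly a day, nearly all of that has either bound to bone mineral or left in the urine, and the bones are discarded after the spin.

As a rough estimate, suppose half the dose stays in the skeleton and a tenth of that is in the harvested bones, giving 0.35 nmol. Each injection uses only about 2% of the few tens of millions of marrow cells recovered. Even if a generous tenth of the bound drug came out with the marrow, and none was lost during lysis or washing, the injection would contain about 0.7 pmol in 100 μL, or 7 nM. That is a hundred to a thousand times too low, or more, before any diffuses away under the skin. The timing does not fit either, because there should be no more drug available to carry over on day 15 than on day 3.

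The obvious reading therefore holds. Day 3 marrow should give a treated-to-vehicle signal ratio near 1, within the scatter among eight recipients, and day 15 marrow should give a ratio below 1, by an amount that depends on how suppressive the cells have become. That pattern would mean the marrow change develops after day 3 and is still present 15 days after a single dose.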